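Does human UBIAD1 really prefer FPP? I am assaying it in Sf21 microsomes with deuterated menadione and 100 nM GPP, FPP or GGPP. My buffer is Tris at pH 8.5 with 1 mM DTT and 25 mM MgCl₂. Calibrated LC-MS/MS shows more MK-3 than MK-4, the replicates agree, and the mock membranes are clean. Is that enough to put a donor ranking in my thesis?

Your buffer may be creating that ranking. In these microsomes, added magnesium boosts the GPP and FPP reactions up to 30 mM but depresses the GGPP reaction, which peaks with none added.

Repeat each donor at 0, 0.1, 1, 10 and 30 mM MgCl₂, keeping the supplement only where it helps. The fraction of MK-4 activity lost is 1 − (rate with / rate without). Report rankings in a common buffer and at each donor's optimum, with magnesium stated. Findings vary among labs and preparations, so trust your own curves and verify the pH optimum too.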